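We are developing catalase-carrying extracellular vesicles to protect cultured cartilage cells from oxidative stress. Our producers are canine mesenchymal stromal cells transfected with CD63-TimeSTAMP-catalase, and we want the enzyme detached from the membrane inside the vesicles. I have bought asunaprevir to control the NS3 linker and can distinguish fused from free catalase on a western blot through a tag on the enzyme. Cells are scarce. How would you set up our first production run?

Most people would begin by inhibiting the linker during loading, then washing the vesicles and warming them. That is likely to waste your cells, because such vesicles carry plenty of fusion yet release almost nothing, even over days. The inhibitor also seems unnecessary, as cutting is apparently slow enough to let some cargo enter while still anchored.

Put most of your cells into drug-free medium and collect at roughly 48 hours after transfection. Spare a little culture for 3 µM asunaprevir, to mark the uncut band, and a little for catalase without an anchor. After purification, blot equal particle counts beside the lysates. The cleaved fraction is free/(free + fusion), although the number to maximize is free catalase per particle. Verify enclosure by protease digestion with and without detergent.

I am extrapolating from Cre in HEK293-derived cells, so hold one aliquot at 37 °C for 24 hours and compare it with time zero. Freeze the rest immediately. Should free enzyme be scarce, try the C1A/S155D Synechocystis DnaB mini-intein in your next run.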